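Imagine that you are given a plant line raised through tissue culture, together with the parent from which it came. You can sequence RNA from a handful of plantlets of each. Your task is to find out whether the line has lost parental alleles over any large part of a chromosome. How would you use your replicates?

Most of you will want to trust only what appears in all of them. For a point marker to identify a cultivar, do that. Here, think about what you have assumed: that the plantlets are genetically alike.

They can differ by megabases. Nine in ten may carry a loss, and if you happen to sample the tenth, your filter erases it. We know this from one chromosome of one triploid banana line, and you should allow for it in other crops.

So give every plantlet its own comparison. Find the sites heterozygous in four parent samples, with more than ten reads overall and more than five per called allele. Plot where each plantlet turns homozygous. Does a cluster run through neighboring genes? Keep it, even if the other plantlets disagree.

Now, how common is it? Go to DNA. The advised numbers, which haven't been tried against alternatives, are roots from about fifty plantlets and several organs from three, with parent controls. One plant can itself be a mixture, so collect leaves and stem as well as roots.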